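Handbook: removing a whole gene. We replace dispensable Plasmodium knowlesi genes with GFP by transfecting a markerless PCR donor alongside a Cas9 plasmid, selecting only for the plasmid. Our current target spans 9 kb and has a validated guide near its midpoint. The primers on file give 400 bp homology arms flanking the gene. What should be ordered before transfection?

1. Keep the single guide. Editing declines only gradually with distance, probably because Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die.
2. Order primers for arms of at least 800 bp. About 5 kb from the cut, expect roughly half the survivors to be edited, against one in seven with 400 bp.
3. Keep each arm within 5 kb of the cut, because greater distances are untested.
4. Count GFP-positive parasites after recovery, before cloning, because these estimates rest on thin evidence.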